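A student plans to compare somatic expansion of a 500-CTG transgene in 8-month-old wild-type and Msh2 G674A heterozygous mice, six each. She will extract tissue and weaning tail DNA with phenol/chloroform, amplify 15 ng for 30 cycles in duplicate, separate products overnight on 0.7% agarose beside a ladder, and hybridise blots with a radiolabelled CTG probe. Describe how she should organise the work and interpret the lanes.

Fifteen nanograms represents roughly 2,500 diploid genomes, so each lane shows a population of repeat lengths as a band or smear. Rare lengths will be missed, but expansion of 500 CTGs over eight months involves many cells and visibly moves the smear, so bulk PCR suits this comparison.

She should process both genotypes together, include no-template controls, and run each mouse's duplicate tissue reactions beside its weaning tail, which approximates inherited length. Working blind, she should use the ladder to measure each smear's peak shift and spread, counting 300 bp as 100 repeats. Comparing six mice per genotype, tissue by tissue, smaller upward shifts in heterozygotes indicate reduced expansion, while similar profiles indicate no detectable effect.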